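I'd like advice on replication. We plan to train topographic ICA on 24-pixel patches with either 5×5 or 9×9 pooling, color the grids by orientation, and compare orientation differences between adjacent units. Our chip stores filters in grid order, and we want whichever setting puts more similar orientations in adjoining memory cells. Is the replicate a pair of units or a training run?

You are scoring order along a learned layout, which can mislead when that layout is taken to represent some other space. With topographic ICA, grid domains get read as primate-like even though, for want of global retinotopy, the same units are intermingled in the visual field.

Your filters may well be intermingled too. But your question concerns memory cells, and the grid is exactly their arrangement. Wherever two filters look in the image, they remain neighbors on the chip, so the grid map is the right thing to measure.

Treat the training run as the replicate, since pairs within a grid aren't independent. Average the neighbor differences in each run, wrapping orientation at 180°. Start with perhaps five seeds per setting, and use their spread to choose the final number.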